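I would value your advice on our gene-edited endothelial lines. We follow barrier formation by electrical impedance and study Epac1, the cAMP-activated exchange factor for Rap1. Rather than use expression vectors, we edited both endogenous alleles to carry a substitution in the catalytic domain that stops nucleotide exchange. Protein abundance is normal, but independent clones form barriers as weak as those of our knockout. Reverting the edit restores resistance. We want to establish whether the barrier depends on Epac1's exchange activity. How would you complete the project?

Editing the endogenous gene avoids overexpression, and reversion ties the defect to your substitution. Neither tells you which property the substitution damaged. It could alter conformation or partner binding along with exchange, and all your clones would share that problem. You need to switch Epac1 off by an independent route.

1. Make a line with a single substitution at a residue that directly contacts cAMP in the regulatory domain. This is the most valuable addition. Avoid the hinge and contacts between domains, where changes may have wider effects. Another catalytic-domain edit could simply repeat the original defect.

2. Make a line expressing a fragment that lacks the catalytic domain and retains complete interaction domains. Check that it is produced, because a premature stop can trigger decay of the message.

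3. Choose several clones of each with comparable protein levels and no remaining wild-type allele. Check localization too.

4. Measure Rap1 activation in every line, at rest and after an Epac-selective cAMP analog. Include parental and knockout cells.

5. Record impedance in parallel, and tabulate activity against barrier function. Treat resting resistance and the response to stimulation separately, since their requirements may differ.

If one verified inactive variant supports a normal barrier, that argues that exchange is dispensable for that readout, even though your first mutant failed. Be careful with the cAMP-contact mutant, whose catalytic site is intact. A bulk Rap1 assay could miss weak activity at junctions, so a normal barrier with only the fragment present would be stronger evidence. Before blaming the first mutant's failure on a lost partner, test binding by co-immunoprecipitation.

If all the distinct inactive variants give weak barriers, a requirement for exchange becomes more plausible, although it is still not proved. Until then, report that this substitution impairs the barrier and leave the mechanism open.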